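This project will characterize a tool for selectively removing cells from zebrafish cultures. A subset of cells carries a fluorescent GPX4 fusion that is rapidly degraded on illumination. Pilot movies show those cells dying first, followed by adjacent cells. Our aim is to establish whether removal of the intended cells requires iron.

The primary comparison will be 100 µM 2,2′-bipyridyl versus 0.1% DMSO, both present from before illumination onward. We will identify expressing cells in advance and compare areas under their percent-death curves, analyzing adjacent cells separately. Reduced death will support an iron requirement.

We chose bipyridyl because it passes through membranes. Poorly permeable deferoxamine can halt spread without saving the intended cells, even after hours of preloading, so its failure will not count as iron independence. Because findings are sparse and inconsistent across labs, parallel 100 µM deferoxamine wells will check this in zebrafish cells.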